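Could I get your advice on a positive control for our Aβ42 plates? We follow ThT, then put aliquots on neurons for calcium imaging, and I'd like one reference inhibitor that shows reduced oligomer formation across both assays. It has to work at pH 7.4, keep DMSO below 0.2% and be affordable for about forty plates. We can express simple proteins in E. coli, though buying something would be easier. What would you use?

I'd use the BRICHOS domain of proSP-C, expressed in E. coli. It binds Aβ42 fibrils and suppresses secondary nucleation, the main source of oligomers, so it both slows aggregation and reduces toxicity. It works at pH 7.4 and needs no DMSO.

Express it as a cleavable thioredoxin-His fusion in a strain that supports disulfide formation, such as Origami or SHuffle. Purify on nickel, remove the tag and finish with SEC into your assay buffer. Remove endotoxin, leave out azide and EDTA for the neurons' sake, and freeze single-use aliquots at −80 °C. Six 100 µL wells per plate at up to 10 µM will take under 5 mg for forty plates, so one good prep should cover you.

With 3 µM freshly isolated Aβ42 monomer at 37 °C and no shaking, try 0.3, 1 and 3 molar equivalents, then keep the lowest dose that works clearly in both assays. Expect a later, shallower ThT rise with a similar plateau. The delay should persist with about 2% seeds and largely disappear with 30%.

For imaging, sample ThT-free sister wells at each reaction's own half-time, so that a simple delay can't pass as protection, and apply them promptly at the same dilution. Include buffer, fresh monomer and BRICHOS alone. During validation, also add BRICHOS to an untreated aliquot shortly before it goes on the cells. It may neutralise strongly permeabilising oligomers from primary nucleation, removing their calcium signal even though they still form. Protection beyond that seen with this late addition is your evidence for reduced oligomer formation, since neither assay counts oligomers directly. If both protect equally, call it a control for reduced activity.

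Bri2 BRICHOS is a good alternative if that plasmid is easier to get, and needs the same late-addition check. It also slows elongation and its activity depends on assembly state, so always collect the same SEC peak. If you must buy something, bexarotene is an inexpensive control for ThT delay, but it mainly targets primary nucleation and may only postpone the oligomers. I'd avoid EGCG and curcumin because both interfere with ThT.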